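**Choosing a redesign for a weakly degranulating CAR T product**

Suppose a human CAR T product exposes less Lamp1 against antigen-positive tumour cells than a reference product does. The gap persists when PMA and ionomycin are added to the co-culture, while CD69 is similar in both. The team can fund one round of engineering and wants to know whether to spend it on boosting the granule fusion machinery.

**Possible misdiagnosis.** The product may be attaching poorly. In cultured mouse cytotoxic T cells, PMA/A23187 produces strong CD69 with modest Lamp1, and robust degranulation against ICAM-bearing targets continues to need antigen and LFA-1. Talin loss reduces conjugates and causes a Lamp1 defect that the drugs do not correct. Results are mixed across labs, so treat this as something to check with human cells and ionomycin.

**Test.** Give both products medium, drugs, targets, or drugs plus targets, each with LFA-1-blocking or isotype antibody. Read Lamp1 and CD69. Stain the tumour cells for ICAM-1, since degranulation against negative targets can resist the blockade while still needing talin.

If targets greatly raise the reference product's Lamp1 above drugs alone, mix differently labelled T cells and targets 1:1, incubate and fix. Divide double-positive events by all T cell events, keeping a blocked sample for comparison.

**Action.** Prioritise granule work if drugs alone nearly maximise the reference response and the product stays low. Otherwise hold the engineering budget. Investigate adhesion if conjugates are reduced, and examine local signalling, integrin pulling, granule delivery and fusion if they are normal.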